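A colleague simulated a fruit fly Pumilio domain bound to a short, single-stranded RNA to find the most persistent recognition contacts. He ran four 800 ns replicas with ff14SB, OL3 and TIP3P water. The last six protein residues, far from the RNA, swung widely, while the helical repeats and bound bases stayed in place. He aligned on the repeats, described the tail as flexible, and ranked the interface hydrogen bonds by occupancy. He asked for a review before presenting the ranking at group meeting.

The analysis is sound. A swinging terminus deserves a moment's thought, because in ff19SB/OL3 simulations with polarizable O3P water it can be the first sign that the protein is coming apart. An occupancy ranking would also need care after long runs in OPC, where an interface can erode and the average would mix intact and damaged states.

His runs used ff14SB with TIP3P, so neither circumstance applies. This fixed-charge water has largely preserved such complexes where it has been tried, and his repeats and bound bases stayed put. A few mobile residues at an exposed chain end are ordinary behavior. Calling them flexible and leaving them out of the alignment was appropriate, and they give him no reason to repeat the work in another solvent.

He should finish in the normal way. For each hydrogen bond, he should divide the number of frames containing it by the number analyzed, state the distance and angle cutoffs, and show the range across replicas. He can then present the ranking as the model's prediction of which contacts last longest.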